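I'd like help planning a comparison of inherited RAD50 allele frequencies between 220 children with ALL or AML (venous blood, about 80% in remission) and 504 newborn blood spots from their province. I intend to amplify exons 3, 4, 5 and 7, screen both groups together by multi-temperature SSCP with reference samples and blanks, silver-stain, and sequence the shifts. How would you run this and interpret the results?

I'll start with whether the blood spots hold enough DNA. A 3 mm punch contains roughly 3 µl of blood and might yield 50–100 ng, against about 40 ng for four PCRs. Two punches would cover repeats, and amplicons of 150–300 bp suit both fragmented DNA and SSCP. Excess product can overload the gel and favour reannealing, so I'd dilute it in formamide, heat, snap-cool and match loading between groups. Multi-temperature screening might detect roughly 90% of variants, and shared gels should make misses similar in both groups.

Next I wonder whether leukaemic DNA could distort inherited genotypes. Remission blood has far too few blasts to matter against an SSCP detection limit of roughly 10–20% variant DNA. That leaves about 44 children. Even if 5% of them had somatic changes at this locus, that would be about two, and only a fraction of those would be miscalled. I'd confirm their variants in remission or nonblood material, and use pretransplant samples for anyone with a donor graft.

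What really runs short is carriers. With 440 case and 1,008 control alleles, a 0.5% allele gives about two and five copies, so only a roughly fivefold enrichment or more is reliably detectable. A 5% allele gives 22 and 50 copies, making a doubling detectable.

I'd go ahead as planned, with about 2,900 PCRs, mixing cases and controls on each gel. I'd sequence shifts in both directions from fresh PCRs, plus some normal patterns to check for misses. Then I'd report allele and carrier frequencies with odds ratios, confidence intervals and Fisher's exact tests, treating ALL and AML subgroups as exploratory. A confirmed excess would support an inherited association, while a null result would argue only against sizeable effects in these four exons.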